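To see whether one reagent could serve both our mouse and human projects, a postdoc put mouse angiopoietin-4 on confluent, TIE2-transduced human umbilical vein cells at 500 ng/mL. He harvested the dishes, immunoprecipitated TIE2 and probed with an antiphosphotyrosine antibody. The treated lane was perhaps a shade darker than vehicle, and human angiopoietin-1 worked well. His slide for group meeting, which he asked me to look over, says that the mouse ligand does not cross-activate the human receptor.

The slide claims more than the blot can support. Mouse angiopoietin-4 can look inert in human cell extracts while activating TIE2 at intercellular junctions. Extraction blends that small pool into the whole. The overall change is 1 + f(k − 1), where f is the responding share of baseline signal and k is its fold increase. Tripling a tenth of the signal would give just 1.2-fold, which is easily dismissed. Success with angiopoietin-1 shows only that he can detect a strong agonist.

He should seed the same cells on coverslips and wait for full confluence, since sparse cells may send TIE2 to matrix contacts instead. He should then stimulate for one hour with doses bracketing his 500 ng/mL. Vehicle supplies the baseline, angiopoietin-1 the positive control, and angiopoietin-2 a control that draws receptor in while barely activating it. After fixation, he should co-stain nuclei, total TIE2 and phospho-TIE2 (Tyr992), and photograph all samples at one unsaturated setting per channel.

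The quantification deserves the most care. Working from coded images with the phospho signal switched off, he should draw around several hundred junctions per condition, picking cells at random. In each region, he should subtract background from both channels and divide phosphorylated by total receptor. Otherwise, extra receptor could pass for activation.

He needs at least three independent experiments, with experiments as the statistical units. No fixed fold-change defines a positive, so the spread among vehicle samples must tell him what he can resolve. Only a few ligands have been characterized this way, which makes it worth confirming the stain by knockdown and testing for TIE2-dependent lumen widening in fibrin-embedded spheroids.

With a consistently raised ratio and a faint parallel blot, the slide should read "weak, junction-localized agonist." If both assays are negative and the controls behave, he can report inactivity for that cell system, lot and dose range.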